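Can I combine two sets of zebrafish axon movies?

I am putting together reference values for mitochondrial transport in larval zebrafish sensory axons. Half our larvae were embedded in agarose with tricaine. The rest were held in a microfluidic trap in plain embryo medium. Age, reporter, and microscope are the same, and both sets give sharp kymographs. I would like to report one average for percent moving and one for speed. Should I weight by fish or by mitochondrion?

Use the fish as your unit, but keep those sets apart. One received an anesthetic, and a drug that stops an animal moving can also change traffic inside its axons. A pooled average would then depend on how many fish you happened to mount each way.

Even the direction is hard to guess. In C. elegans touch neurons, 3 mM levamisole makes about twice as large a share of mitochondria move as drug-free restraint does, even inside the same device, yet anterograde movement is slower. That evidence is narrow, and tricaine is a different drug, so you need your own check.

1. Within your approved animal protocol, prepare age-matched larvae in three ways: trap alone, tricaine in agarose, and trap plus tricaine. Keep trap settings constant, and match dose and exposure between treated groups.

2. Film the same stretch of axon for the same duration. At three frames per second, try a movement cutoff of at least 0.6 μm over five frames. Make sure parked mitochondria never jitter past it and dim moving ones show up equally well in each mount.

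3. Divide moving by total mitochondria for each fish. Get flux per hour per 100 μm from 100N/(tL), where N is the number moving, t is hours filmed, and L is micrometers observed. Give anterograde and retrograde speed and flux separately.

4. Run an ANOVA on the fractions, followed by corrected pairwise tests. Around 15 fish per group is a starting point, but use pilot variance to set final numbers, especially for flux.

5. Look at where the trap-plus-tricaine group lands. Resemblance to the agarose group implicates the drug, whereas resemblance to the untreated trap group points to the mount. Ask this for each measure.

For your reference values, favor the drug-free recordings if they pass the jitter check, and label them as coming from restrained larvae.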